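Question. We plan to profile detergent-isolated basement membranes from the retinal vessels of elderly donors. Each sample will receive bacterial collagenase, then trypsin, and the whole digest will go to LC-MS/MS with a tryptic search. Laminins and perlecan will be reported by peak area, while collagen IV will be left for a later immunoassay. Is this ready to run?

Model answer. One component is excluded from measurement, apparently because the preparation attacks it. Yet a detector may need only a small, tough remnant of something plentiful. Alkali separates DNA strands, for instance, but some cleaned alkaline extracts of tuberculosis cultures still suit sequencing methods that need paired strands, for unknown reasons.

Here collagenase cuts the helix, but the globular NC1 ends probably still supply intense peptides. The plan would ignore a major signal.

Collagen IV remains a leading component of such digests even with an ordinary tryptic search, at roughly 13–21% of matrix peak area in middle age, though the share may differ in elderly donors. Confirm that nothing insoluble remains, check that α1 is about twice α2, and report its signal share with the others.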